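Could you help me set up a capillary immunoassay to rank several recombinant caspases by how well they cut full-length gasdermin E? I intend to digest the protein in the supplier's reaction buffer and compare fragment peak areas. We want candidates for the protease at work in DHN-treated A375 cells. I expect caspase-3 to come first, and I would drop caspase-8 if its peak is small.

Run every digest at both pH 6.5 and pH 7.4 before loading the capillaries. DHN acidifies these cells, and caspase-8 cuts gasdermin E markedly better at 6.5 than in standard buffer, so your ranking could discard the very caspase their pyroptosis depends on.

Use one MES/HEPES formulation, adjusted at 37 °C, with matched protein amounts, matched times and enzyme-free blanks. Divide the fragment peak area by the combined fragment and full-length areas, and report a separate ranking for each pH. Keep caspase-8 on your shortlist even if its neutral peak is small.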